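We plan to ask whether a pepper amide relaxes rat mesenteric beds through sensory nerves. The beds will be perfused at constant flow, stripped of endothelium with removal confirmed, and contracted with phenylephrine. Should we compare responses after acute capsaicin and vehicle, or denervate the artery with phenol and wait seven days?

Inferring a pathway from what a treatment removes is risky when that treatment also disables a second contributor. Capsaicin can do so. In intact beds, the calcitonin gene-related peptide it releases nearly abolishes stimulated endothelial nitric oxide production within an hour. Prostanoids preserve acetylcholine relaxation, so an endothelial loss can be mistaken for a neural one unless nitric oxide is tested separately.

That error requires an endothelium, however, and both groups here lack one. Capsaicin cannot subtract a contribution that is already absent.

Use acute capsaicin, which avoids surgery and phenol's damage to sympathetic nerves. Perfuse 1 µM for 20 minutes, wash out, confirm desensitization, and compare the amide's effect with that in time-matched vehicle beds at equal tone.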